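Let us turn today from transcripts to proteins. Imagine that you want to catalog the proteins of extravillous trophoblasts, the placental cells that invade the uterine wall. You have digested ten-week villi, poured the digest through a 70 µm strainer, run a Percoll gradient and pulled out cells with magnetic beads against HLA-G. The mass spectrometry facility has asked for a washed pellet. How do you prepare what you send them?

A bulk protein measurement weights every object by how much protein it contains. One large contaminant can therefore count for many cells, and your tube probably holds some. Villi are covered in syncytiotrophoblast, which digestion breaks into pieces about 25 to 80 µm across, each with five to fifteen nuclei. These stain faintly for HLA-G and can follow your cells through the strainer, the gradient and the magnet. Pellet everything, and you will credit their hormones to the invasive cells.

Call their fraction of objects p and their relative protein content r. Their share of the protein is pr/(pr + 1 − p). If we assume that r is ten, one fragment in twenty objects supplies about a third.

So look before you pellet. Elute in roughly 1 mL of cold buffer, keep it on ice, and put a Hoechst-stained drop under the microscope. Count and measure several hundred objects, asking whether each is a small cell with one nucleus or a large body with many.

Now comes the essential step. Spread the sample thinly in a dish and lift out the large bodies with a micropipette. Keep them for comparison. If there are too many, try a mesh between the two sizes, around 20 µm, although you may lose your biggest cells. A 40 µm mesh is too coarse.

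Then count again. Seeing none in 600 objects puts fragments below about half a percent, with 95% confidence. Reserve some cells for HLA-G and hCGβ staining. Spin the rest at 300 × g for five minutes at 4°C, wash in 1 mL of cold PBS, spin again, aspirate, and lyse or snap-freeze immediately.

The evidence here is thin and comes from RNA work, so validate the mesh and volumes yourself. Your cleaned cells should show abundant HLA-G and much less hCGβ than the pieces you removed.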